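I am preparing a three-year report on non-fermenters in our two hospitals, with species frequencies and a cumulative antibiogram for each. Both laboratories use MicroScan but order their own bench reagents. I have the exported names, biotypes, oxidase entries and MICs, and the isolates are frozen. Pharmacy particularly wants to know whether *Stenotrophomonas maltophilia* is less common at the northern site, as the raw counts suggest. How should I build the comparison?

Establish that both sites name this species the same way before comparing counts. Its oxidase reading can differ between products, and a positive entry is enough for MicroScan to file it under another non-fermenter. That would lower one site's count and put its MICs in the wrong antibiogram row, even with perfect routine controls.

1. Find out which oxidase products and lots each site used. Obtain those products, making sure you have two manufacturers represented.
2. Challenge them with *Pseudomonas aeruginosa*, *Escherichia coli* and preferably ten or more confirmed *S. maltophilia* unrelated to your dataset. This matters most, because the controls or a lone strain can hide a difference. Work from the same overnight blood agar plates and observe each product's reading time.
3. Designate the product that reads *S. maltophilia* as negative, yet detects the positive control, as the deciding test before you retest anything. Save a discordant strain for future lots.
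4. Wherever a site's product gives unexpected positives, retrieve its oxidase-positive non-fermenters and confirm them all with the deciding product. Searching only for records named *S. maltophilia* would miss the affected isolates, and reusing the original product would preserve its bias.
5. Write down both readings, and never choose an entry to fit an expected name. Leave positives confirmed by both products alone, since oxidase-positive strains do occur.
6. Recalculate changed biotypes from the stored wells before rerunning any panel. A switch to *S. maltophilia* at a probability of at least 85% suggests an oxidase-driven error. Send unresolved isolates for independent identification.
7. Rebuild the frequencies and antibiograms, interpreting MICs with breakpoints for the corrected species. Show products, lots and figures before and after retesting, listing oxidase corrections separately from other errors.

These precautions rest on little evidence and are not a validated protocol. Your own disagreement rate and corrected counts will show how much of the gap, if any, comes from the reagent.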